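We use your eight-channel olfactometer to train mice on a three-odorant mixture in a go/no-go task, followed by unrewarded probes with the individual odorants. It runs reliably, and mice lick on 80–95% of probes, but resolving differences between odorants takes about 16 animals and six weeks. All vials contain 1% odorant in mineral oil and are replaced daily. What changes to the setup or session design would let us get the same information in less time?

The biggest saving should come from making the probes harder. At 80–95% licking, all three odorants are near ceiling, which compresses any differences. Keep the training mixture at 1% and pilot the components at 0.1%, 0.01% and 0.001% in three or four trained mice. Choose one dilution that gives about 50% licking on average. Include some rewarded, diluted mixture trials and diluted no-go trials so that mice don't learn that weak odors never pay.

Next, get more usable probes from each mouse. Reward only 70–80% of go trials before probing to slow extinction, keep probes to 10–15% of trials, and interleave all three odorants in every session. Start probes after about 20 warm-up trials, since thirsty mice initially lick at almost anything.

If licking stays high after dilution, mice may be responding to anything that isn't the no-go odor. A novel odorant probe will reveal this, and training with several no-go odors plus an unrewarded oil blank should correct it. Use dedicated lines for dilute vials to avoid carryover, and remember that equal liquid dilutions don't give equal vapor concentrations.

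Before running anything, reanalyze any saved lick timestamps for latency and anticipatory lick count, using a trial-level mixed model. These often separate odorants when lick/no-lick scores cannot, and together with the pilot will show how many mice you can drop.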